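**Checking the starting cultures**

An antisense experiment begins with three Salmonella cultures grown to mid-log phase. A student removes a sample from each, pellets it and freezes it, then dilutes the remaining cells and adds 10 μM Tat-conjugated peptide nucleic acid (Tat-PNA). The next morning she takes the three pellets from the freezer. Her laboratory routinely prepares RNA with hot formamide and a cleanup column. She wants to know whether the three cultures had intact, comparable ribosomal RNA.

An rRNA band pattern arises when RNA released from cells is denatured and sieved through a gel. Band position mainly reflects length, provided that the preparation has not altered how the RNA travels.

That condition can fail in cells exposed to Tat-PNA. Hot formamide extracts of such cells can show 23S and 16S rRNA at markedly altered apparent sizes, even after column cleanup, and mild lysozyme lysis is then the better choice. These pellets, however, were collected before the conjugate was added. They are untreated cells, so the student should use her routine procedure.

1. Resuspend each small pellet in 100 μL of 95% formamide, 18 mM EDTA, 0.025% SDS and 1% 2-mercaptoethanol, working in a fume hood.
2. Vortex thoroughly and heat at 95°C for 7 minutes.
3. Centrifuge at 16,000 × g for 5 minutes at room temperature, and transfer the supernatant without disturbing the debris.
4. Purify it on an RNA cleanup column according to the manufacturer's instructions, and elute in RNase-free water.
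5. Measure the concentrations and denature equal amounts, between 60 and 100 ng, in loading buffer.
6. Separate the samples beside an RNA ladder on a 6% polyacrylamide gel containing 7 M urea, then stain with SYBR Gold.

She can read the gel in the ordinary way. Sharp rRNA bands with matching positions and similar intensities indicate comparable starting material. Many Salmonella strains naturally process their 23S rRNA into fragments, so the reference is the strain's usual pattern. If one lane has weakened large bands with a smear trailing beneath them, that preparation is probably degraded and should be replaced.

No comparison of lysis methods is needed for these three pellets, because none of the cells in them ever met the conjugate.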